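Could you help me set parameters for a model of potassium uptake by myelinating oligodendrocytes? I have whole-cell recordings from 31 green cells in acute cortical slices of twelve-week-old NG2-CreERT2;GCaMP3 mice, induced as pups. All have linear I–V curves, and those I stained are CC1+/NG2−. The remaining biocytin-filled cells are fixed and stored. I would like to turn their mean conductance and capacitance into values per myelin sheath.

Hold off on that conversion, because your cells may have no sheaths. Native GCaMP3 becomes faint during oligodendrocyte maturation, so choosing green cells favors differentiating ones, even in adults. These already have linear curves and your marker profile. Your model would probably assign premyelinating membrane properties to myelin.

1. Stain the stored slices for myelin basic protein (MBP), using 1% Triton and four nights in primary antibody. Treat a negative cell as unresolved unless adjacent myelin is labeled equally deep in the slice.
2. Trace the fills at confocal steps of about 0.3 µm, avoiding projections. Ramified, MBP-negative branches indicate a premyelinating cell.
3. Fit the model only to cells whose processes lead into MBP+ sheaths. Expect few or none. Report the others as fluorescence-selected, differentiating (putatively premyelinating) oligodendrocytes.
4. If too few qualify, make new recordings with a reporter verified to remain bright in mature cells.

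The loss of brightness has not been well quantified, so check your own tissue with anti-GFP. Myelinating cells that show up only after amplification would suggest that your targeting missed the population you want to model.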